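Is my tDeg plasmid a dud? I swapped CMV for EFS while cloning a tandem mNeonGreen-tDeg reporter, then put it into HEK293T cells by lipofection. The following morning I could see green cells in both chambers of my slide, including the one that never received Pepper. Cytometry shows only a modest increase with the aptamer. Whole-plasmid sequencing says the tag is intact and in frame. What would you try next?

Best answer: Your tag may be fine. Leaving CMV behind does not guarantee low enough expression, and EFS often seems to supply more reporter than these cells can clear. Try UbC, with miniCMV alongside. Measure each plus and minus equal Pepper, then compute mean(plus)/mean(minus). You want the best ratio with an almost dark minus sample and enough signal to use. Ballpark expectations are twofold for EFS and tenfold for UbC. Weaker is not always better, since miniCMV sacrifices signal. These figures have a narrow basis, so confirm them at your own time point.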